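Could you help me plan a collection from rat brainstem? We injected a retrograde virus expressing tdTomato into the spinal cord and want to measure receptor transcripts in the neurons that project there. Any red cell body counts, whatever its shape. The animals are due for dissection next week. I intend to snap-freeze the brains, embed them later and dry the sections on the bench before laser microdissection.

Keep your reporter for now, but change the handling. Snap-freezing before embedding causes considerable tdTomato loss, and soluble reporters vanish during air-drying, apparently escaping through damaged membranes.

1. Embed one pilot brain fresh, then freeze it.
2. Warm each section barely enough to attach it to a precooled slide, and keep it frozen afterward.
3. Transfer slides rapidly through 70%, 95% and 100% ethanol and xylene.
4. Confirm that distinct red somata remain under your capture microscope before dissecting the other rats. This handling is known from mouse brain, and retention varies among laboratories.
5. Gather 100–300 somata per sample, lysing batches within an hour, and amplify before qPCR. Compare tdTomato mRNA against separately captured unlabeled neighbors.

Switch only if the pilot fails or your question changes. A nuclear reporter would be a reasonable fallback for cell bodies. If you later need dendrites, whose visibility is untested with this cold handling, use a direct multipass fusion such as ChR2-YFP or eNpHR3.0-YFP. These retain cell outlines through air-drying, ethanol and xylene, although rat brainstem would need its own unfixed check.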